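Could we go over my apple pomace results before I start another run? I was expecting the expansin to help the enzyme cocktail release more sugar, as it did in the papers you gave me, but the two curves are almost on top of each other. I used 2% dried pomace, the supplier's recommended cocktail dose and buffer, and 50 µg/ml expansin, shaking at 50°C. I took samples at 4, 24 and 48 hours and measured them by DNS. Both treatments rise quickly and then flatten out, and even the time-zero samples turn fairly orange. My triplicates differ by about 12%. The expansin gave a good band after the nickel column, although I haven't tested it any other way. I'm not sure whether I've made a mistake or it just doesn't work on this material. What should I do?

I doubt you've made a mistake, but this run couldn't have shown a modest effect. The orange at time zero is probably the pomace's own sugar, plus any in the cocktail. The recommended dose then digests the accessible material quickly, whereas expansins usually help most at low enzyme loadings, and 12% scatter would hide a small gain.

For the next run, I'd change these things:

- Mill and sieve the pomace, wash with 80% ethanol and then water until the washings are DNS-negative, and weigh each portion separately.
- Use the full dose, a tenth and a thirtieth, sampling at 0, 1, 2, 4 and 24 hours.
- Work at 37 to 40°C under clean conditions, since your expansin may not last at 50°C.
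- Dialyse out the imidazole, and include BSA at the same concentration, plus pomace-only, cocktail-only and expansin-only blanks.
- Measure glucose with glucose oxidase, because DNS also counts sugars released from pectin.

First, though, test the expansin on filter paper with a low cellulase dose, or check whether it weakens wet strips, against BSA. A band doesn't show activity. If it fails, try 200 µg/ml and then a fresh preparation.

If it works on paper but not washed pomace, try a pectinase pretreatment. No effect after that is a credible negative result for this material.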